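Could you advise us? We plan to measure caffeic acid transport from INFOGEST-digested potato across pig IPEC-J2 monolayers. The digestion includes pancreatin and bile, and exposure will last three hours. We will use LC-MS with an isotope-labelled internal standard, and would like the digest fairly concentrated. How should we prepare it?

Matrix suppression is the usual worry, but your labelled standard corrects for that.

My concern is the strong exposure of cells whose tolerance you haven't established. Collateral damage can be mistaken for the effect sought. Streptozotocin, supposedly selective for insulin-producing cells, kills nearly a whole cultured islet at a slightly higher dose, for unknown reasons. Your monolayer is the vulnerable bystander, and its leakage would count as absorption.

In Caco-2, removing enzymes at 10 kDa can leave filtrate that sharply lowers resistance at 1:10, even with normal MTT viability. Filtering at 3 kDa generally preserves it, while 1:5 is food-dependent. Results vary among laboratories, and for pig cells this is only a suspicion.

Start with 3 kDa and 1:10, measuring caffeic acid recovery across the filter. Expose monolayers to potato and water digests for the full three hours, and dilute further unless both resistance and viability reach 80% of medium-only controls.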